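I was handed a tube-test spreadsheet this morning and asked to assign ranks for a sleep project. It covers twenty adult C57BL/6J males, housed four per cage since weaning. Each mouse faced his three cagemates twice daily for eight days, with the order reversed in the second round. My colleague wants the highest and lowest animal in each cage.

My first question is whether these contests had relationships to reveal. With singly housed strangers meeting only in the tube, I would expect ranks to keep shifting for about a week. I would then arrange reciprocal home-cage encounters first and use relative defensiveness, rather than attacks or weight, to anticipate rank. Results on that differ between laboratories, so I would need to check it locally too.

These opponents have lived together since weaning, however. They have had ample opportunity to establish dominance, and staged encounters are unnecessary. The ordinary analysis applies.

I will count wins within each round robin, rank the four mice, and plot their positions across all sixteen rounds. As with any ranking, I will check that winners repeat more often than the one half expected by chance and that the order holds through at least the last four round robins. I will look at the bottom position separately, because it can wander even when the top is firm. Then I will send my colleague the highest and lowest animals from the stable cages and flag any unresolved ones.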